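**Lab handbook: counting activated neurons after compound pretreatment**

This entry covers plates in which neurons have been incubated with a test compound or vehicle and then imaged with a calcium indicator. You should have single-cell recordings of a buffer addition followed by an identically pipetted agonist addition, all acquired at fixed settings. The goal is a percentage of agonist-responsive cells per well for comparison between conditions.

Use each well's buffer mean + 3 SD as its cutoff, capped at a fixed noise ceiling.

1. **Measure smoothed peak minus preceding baseline.** Confirm recovery between additions, because lingering calcium distorts the second amplitude.
2. **Fix the ceiling before comparing conditions.** Place it above pooled untreated buffer noise and below clear agonist responses, so treatment cannot shift it. If these overlap heavily, do not use this procedure.
3. **Count agonist responses above min(buffer mean + 3 SD, ceiling).** Never skip the cap. Pretreatment can make neurons respond to pipetting, and even a small minority can lift an uncapped cutoff enough to hide or reverse sensitization.
4. **Report buffer responses above the ceiling separately.** A cutoff calculated from those responses would conceal this mechanical sensitivity.
5. **Recheck with buffer-negative cells and an antagonist.** Mechanical responses can pass as agonist responses, and the buffer-negative subset alone is a selected population.
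6. **Vary the ceiling and inspect capped wells.** The procedure rests on one culture system, and capping a technically noisy well creates false positives.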